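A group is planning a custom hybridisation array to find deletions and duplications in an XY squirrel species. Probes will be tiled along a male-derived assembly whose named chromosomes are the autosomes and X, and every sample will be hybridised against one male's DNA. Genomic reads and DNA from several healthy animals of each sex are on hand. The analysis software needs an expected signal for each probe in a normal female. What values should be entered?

A probe's signal rises with the number of matching copies in the sample. The expected female signal against a male reference therefore depends on how the target is inherited, which its chromosome label may misstate. The tree shrew assembly TS_3.0 lists no Y, yet about 1.6 Mb of its X is male-only, likely misassembled Y. Should the squirrel assembly contain anything similar, all normal females would appear to have a deletion there.

The sequencing reads give an independent count. For animal i and window w, depth is approximately

D(i,w) = k(i) × c(i,w),

where c is copy number and k is depth per copy. Autosomes have two copies, so autosomal depth is A(i) = 2k(i). Dividing removes sequencing effort:

N(i,w) = D(i,w) / A(i) ≈ c(i,w) / 2.

Now define

R(w) = mean female N / mean male N.

X-specific sequence gives 1/0.5 = 2. Autosomal and pseudoautosomal sequence give 1/1 = 1. Y-specific sequence gives 0/0.5 = 0.

Two rules follow. R must be calculated locally, because a small block at zero hardly shifts the average of a long chromosome at two. Sites without coverage must also be retained, because female zeros are the signal.

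In practice, mismapped X or repeat reads add to the numerator, so true Y need not reach zero. Mark R below about 0.3 as candidate Y. That cutoff works for scaffolds with ordinary genome sequencing and is a first setting for windows. In humans and fruit flies, expect it to miss around a quarter to a third of Y fragments, which means that a larger R does not rule out Y.

Confirm each candidate by PCR on both sexes, seeking a male-specific product and allowing for primers that could also amplify a related X copy. Remove misplaced blocks and their genes from the X and autosomal probe sets. For the remaining probes, enter an expected female-to-male copy ratio of two where R is near two, and one where R is near one.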